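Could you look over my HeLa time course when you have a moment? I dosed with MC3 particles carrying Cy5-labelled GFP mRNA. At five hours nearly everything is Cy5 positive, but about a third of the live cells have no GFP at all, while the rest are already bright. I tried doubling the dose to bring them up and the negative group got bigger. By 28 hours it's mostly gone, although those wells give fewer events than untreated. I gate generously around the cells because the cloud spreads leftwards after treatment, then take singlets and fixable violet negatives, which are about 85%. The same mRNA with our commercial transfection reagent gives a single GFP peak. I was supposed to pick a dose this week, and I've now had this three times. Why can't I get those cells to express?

Those cells are most likely damaged or dying from the particles, so I'd lower the dose. Within hours, LNPs can produce a low forward scatter population with nearly normal uptake but almost no expression. Fixable violet can miss many of these cells even when propidium iodide (PI) and annexin V stain them, so your generous gate counts them as live. That would explain the leftward spread, the increase with dose and the lower counts at 28 hours, when they have probably been lost rather than switched on. The single peak with your commercial reagent suggests the mRNA is fine.

You can check today by plotting your five-hour GFP-negative and GFP-positive cells on FSC against SSC. I'd expect the negatives to sit to the left. If they are very small, some may be Cy5-bearing fragments, so compare them with untreated cells and particles in medium alone. Gate the main and low-FSC populations separately and report frequency, Cy5 and GFP for each, since just tightening the gate would hide the toxicity.

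For the next run, try your original dose and four twofold dilutions, with untreated cells and the commercial reagent as controls. Dose at about 70% confluence in complete medium, and read at 5 and 24 to 28 hours, pooling the floating cells with the attached ones and using counting beads. Stain an unfixed aliquot with PI (5 µg/mL) and titrated annexin V in calcium-containing binding buffer for 15 to 30 minutes at room temperature in the dark, then dilute in that buffer and acquire without washing. If colours clash, use parallel wells given unlabelled particles with non-fluorescent cargo. Count only main-population cells negative for both stains as live. Trust the violet dye alone only if it agrees on LNP-treated cells, which a heat-killed control can't tell you.

If the negatives are instead normal in size and negative for both stains, consider a stress-induced pause in translation or slow endosomal escape. Imaging one field overnight will show whether they turn green or round up and detach.

Pick the lowest dose that gives enough GFP while keeping live cell counts and PI/annexin staining close to untreated. Judge it by the number of healthy GFP-positive cells per well, because the percentage improves as damaged cells disappear. If every useful dose is toxic, wash the particles off after two to four hours, then try a fresh batch, checking size, encapsulation and ethanol removal. Empty particles at matched lipid dose will tell you whether the lipid alone is responsible.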